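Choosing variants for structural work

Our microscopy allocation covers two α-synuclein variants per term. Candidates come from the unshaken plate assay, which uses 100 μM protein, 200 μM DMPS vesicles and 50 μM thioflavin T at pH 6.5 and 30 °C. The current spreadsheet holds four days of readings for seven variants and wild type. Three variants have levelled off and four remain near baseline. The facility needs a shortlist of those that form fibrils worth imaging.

1. Postpone the shortlist. Variants that look inactive or finished for 200–300 h can later outshine wild type 50-fold or more.
2. Repeat with sealed plates, scheduling 600 h and recording at least 400 h, to catch those rises.
3. Keep wild type's plateau below 1% of detector range, because saturation mimics completion.
4. Check spare wells by circular dichroism initially, adding electron microscopy at 200, 400 and 600 h, since structure changes under steady fluorescence.
5. Choose after an independent preparation confirms the late rises, as these timings come from one laboratory.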